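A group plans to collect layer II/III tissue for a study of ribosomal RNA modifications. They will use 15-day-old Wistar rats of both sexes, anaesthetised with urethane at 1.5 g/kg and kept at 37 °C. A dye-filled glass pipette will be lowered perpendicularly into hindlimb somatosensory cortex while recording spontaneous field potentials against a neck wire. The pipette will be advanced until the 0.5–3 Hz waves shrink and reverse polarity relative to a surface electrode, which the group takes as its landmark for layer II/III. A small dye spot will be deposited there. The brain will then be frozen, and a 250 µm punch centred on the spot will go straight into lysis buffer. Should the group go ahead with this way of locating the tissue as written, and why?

What does the reversal actually tell me? It marks where the summed fields of current sinks and sources change sign. Slow waves do reverse within the cortex, but that point depends on which synapses are active and need not coincide with a particular layer.

Could the recording itself mislead me? The neck wire provides a distant reference, the surface electrode gives a simultaneous comparison, and temperature is controlled. A perpendicular track limits geometric error, and the dye marks the tip despite any dimpling. I see little to object to there.

Do I know that the reversal lies in layer II/III in these animals? I don't, because nothing stated establishes it. A superficial reversal is plausible in adults, but at 15 days cortical synapses, inhibition and slow activity are still maturing. Under urethane at this age, the reversal might lie deeper or move with anaesthetic depth.

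Would a small displacement matter? The punch extends 250 ÷ 2 = 125 µm either side of the spot, so even a mark in lower layer III could bring in layer IV, which is well developed in this region.

Would anyone notice? I doubt it. The wrong layer would yield perfectly good ribosomal RNA, and lysis would destroy the anatomy. Consistent reversal depths would show only that the landmark is reproducible.

So should the group go ahead as written? I would first mark the reversal in about six littermates of both sexes under identical conditions, then cut and counterstain coronal sections to see whether a punch centred on each spot would fit within layer II/III. If so, they can proceed, and otherwise they should position punches anatomically using adjacent stained sections. I expect spots in the upper half of the cortex, but I am not confident that they will be centred well enough to skip this check.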